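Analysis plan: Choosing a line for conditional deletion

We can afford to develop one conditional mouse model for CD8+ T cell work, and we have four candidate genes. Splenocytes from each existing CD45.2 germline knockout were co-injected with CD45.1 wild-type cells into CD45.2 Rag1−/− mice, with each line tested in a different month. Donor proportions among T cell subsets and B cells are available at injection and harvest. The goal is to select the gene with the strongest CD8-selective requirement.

Selection will wait until each line has a concurrent wild-type comparison. Without any mutation, CD45.2 CD8+ cells can trail their CD45.1 competitors two- to tenfold in such recipients, with no shift in CD4+ or B cells. All four genes could thus appear selectively required, and because the bias varies, a raw ranking could simply pick the month when it was largest. Evidence on its size is limited, so we will measure it ourselves.

Each knockout will be retested alongside its wild-type littermates, both competing against one CD45.1 preparation. Host strain, sex, cell number and collection day will be identical.

Within each lineage, we will divide every recipient's final CD45.2/CD45.1 ratio by the injected ratio and take log2. Assuming multiplicative effects, a gene's score is the knockout mean minus the littermate mean. Confidence intervals will come from a model blocked by experiment.

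Breeding will begin only for a candidate whose CD8+ interval lies below zero and whose defect follows genotype when the markers are reversed. We accept that none may qualify.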